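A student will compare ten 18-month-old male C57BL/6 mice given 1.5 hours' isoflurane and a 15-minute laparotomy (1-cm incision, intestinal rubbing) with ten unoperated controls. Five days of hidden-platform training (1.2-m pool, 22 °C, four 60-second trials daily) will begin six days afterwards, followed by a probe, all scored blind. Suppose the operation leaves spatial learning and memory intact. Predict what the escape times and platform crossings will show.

Your readouts depend on swimming as well as memory, so I would first ask what else the operation does. Isoflurane causes sedation and cooling, intestinal rubbing slows the gut and reduces feeding, and the incision makes trunk movement sore. Could these slow the mice enough to mimic forgetting? Turning a 30-second swim into a 40-second one requires a 25% loss of speed. However, isoflurane clears within hours, and the ileus and pain from such a small laparotomy largely settle within two or three days. A deficit that large is unlikely on days six to ten, and less likely still at the probe. Speed and path length from the same swims would reveal any remainder.

The water also does more than motivate escape, since it chills old mice and wets the wound. To separate the groups, it would have to make operated mice appreciably colder or more reluctant to swim. A normally healing incision is sealed by day six, and swims last at most a minute, so with ordinary drying and warming I would expect little difference, even with a shaved belly.

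With learning and memory intact, you should see escape times fall similarly in both groups, as a rough estimate from 45–55 seconds to 20–35 seconds over the five days. Both groups should then cross the former platform position about equally often, roughly two to four times in a 60-second probe, with no consistent disadvantage in the operated mice.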